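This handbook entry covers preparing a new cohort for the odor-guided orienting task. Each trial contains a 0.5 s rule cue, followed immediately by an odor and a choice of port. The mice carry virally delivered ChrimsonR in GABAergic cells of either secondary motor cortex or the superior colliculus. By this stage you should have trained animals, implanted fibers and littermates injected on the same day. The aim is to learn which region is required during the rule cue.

1. Begin cortex at 10 Hz with 2 ms, 2 mW pulses, because suppression can far outlast channel and synaptic decay.
2. Begin the colliculus at 20 Hz, because slower trains may silence it incompletely.
3. Record each region in awake littermates at 5, 10, 20 and 40 Hz, because these defaults rest on little evidence.
4. Adopt the lowest rate that virtually abolishes firing and permits prompt recovery. This matters most, since excess pulses can extend inhibition into odor delivery, and the resulting errors would be blamed on the cue period.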